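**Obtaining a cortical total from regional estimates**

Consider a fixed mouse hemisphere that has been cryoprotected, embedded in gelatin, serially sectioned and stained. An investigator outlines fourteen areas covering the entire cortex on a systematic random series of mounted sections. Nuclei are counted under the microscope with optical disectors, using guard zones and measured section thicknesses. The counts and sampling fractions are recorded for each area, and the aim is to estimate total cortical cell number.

Calculate each area's number with the ordinary optical fractionator formula, N = Q × (1/ssf) × (1/asf) × (1/tsf). Here Q is the number of nuclei counted, and ssf, asf and tsf are the section, area and thickness sampling fractions. Add the fourteen estimates to obtain the total, and report the sampling precision as usual.

Adding regions does become misleading when sections are physically cut into many fragments, which are then transferred and homogenized for isotropic fractionation. Sums obtained that way can fall about 25-30% short even when no tissue appears to be missing. They are calibrated by dividing the count from the intact opposite cortex by the regional sum, which for finely dissected mouse cortex can be expected to give a factor near 1.4.

In the present case, the areas are only outlines, and the nuclei are counted in place on mounted sections. No fragments are trimmed out or carried to a homogenizer. That recovery factor does not apply to stereological counts, so the sum stands, subject to the normal checks on section completeness and counting quality.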